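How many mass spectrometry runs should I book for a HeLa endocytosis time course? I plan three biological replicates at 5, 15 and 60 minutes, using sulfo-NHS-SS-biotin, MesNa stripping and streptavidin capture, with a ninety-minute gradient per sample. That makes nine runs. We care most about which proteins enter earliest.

Your series has no measured starting point, and it assumes that erasing the unwanted signal leaves zero. Any remnant weighs most when the real signal is smallest. At five minutes, surface biotin missed by MesNa could rival the internal pool, making abundant surface residents look like early arrivals.

Book at least twelve runs, adding a labeled, never-warmed, stripped sample to each replicate. Leave time beforehand for a flow cytometry pilot comparing that control and your five-minute uptake with unstripped cells. HeLa results vary between labs, from below 0.1% to around 2% residual, so you may have little to correct.

If the remnant matters, allow another 30 minutes to mask it on cold, intact cells with 25–50 µg/mL free streptavidin, plus five washes before lysis. Test in the pilot that internal staining holds up. Treat all twelve samples alike, and subtract each replicate's never-warmed peptide areas before fitting curves.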